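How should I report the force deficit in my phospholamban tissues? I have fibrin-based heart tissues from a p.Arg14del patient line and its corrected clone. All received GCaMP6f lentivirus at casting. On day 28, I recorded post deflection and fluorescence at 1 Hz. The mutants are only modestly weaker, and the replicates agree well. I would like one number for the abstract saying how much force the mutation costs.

Most people would divide mutant force by control force and assume that the shared sensor cancels. But GCaMP6f has been binding Ca²⁺ for weeks. That can relieve stress in mutant tissue while slightly weakening healthy tissue, potentially hiding half the deficit or more. Label your current number as conditional on GCaMP6f expression and possibly a substantial underestimate.

For the abstract, you need sensor-free tissues. Split independent batches of both lines into untransduced, empty-vector and sensor arms, starting with eight tissues each. Match viral dose, age, pacing and bath Ca²⁺.

In each arm, calculate R = mean mutant force / mean control force. Report 1 − R from the untransduced arm, and compare that arm with empty vector to check transduction itself.

Then calculate I = R(sensor) / R(empty vector), taking its confidence interval from the genotype-by-vector interaction on log force, with batch included. Values above one indicate masking, and absolute forces show which genotype moved. The evidence comes from one patient background, so measure the effect in your lines instead of borrowing a correction.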